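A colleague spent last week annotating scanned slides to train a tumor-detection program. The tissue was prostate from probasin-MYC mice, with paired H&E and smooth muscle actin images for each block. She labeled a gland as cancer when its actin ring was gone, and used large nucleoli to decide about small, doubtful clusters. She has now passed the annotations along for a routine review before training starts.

Missing actin and big nucleoli are the natural first choices, but they will teach the program two errors. Cribriform glands in these mice often lose their muscle while still in situ. The microinvasive buds they produce have milder nuclei than prostatic intraepithelial neoplasia, so her nucleolar rule can discard real invasion.

She should add keratin 5 or p63 on adjacent sections, with benign glands as positive controls. The definite cancer label requires both infiltration and total absence of basal cells, confirmed on another level. Small stromal buds need their own label, however bland.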